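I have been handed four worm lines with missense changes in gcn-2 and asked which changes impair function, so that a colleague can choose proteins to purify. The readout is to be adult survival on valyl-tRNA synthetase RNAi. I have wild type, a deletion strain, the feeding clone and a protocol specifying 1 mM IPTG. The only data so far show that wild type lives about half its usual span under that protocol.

First I need to turn the knockdown down until wild type is only modestly affected. GCN-2 can probably cushion a partial synthetase shortage but cannot replace the enzyme. Under the present conditions even the deletion might match wild type, and I would pass broken variants as functional and send my colleague after the wrong proteins.

I will grow the HT115 clone and empty vector overnight in LB with 50 µg/mL ampicillin and 10 µg/mL tetracycline, then subculture in ampicillin only. I will induce at 0.25 mM IPTG, flanked by 0.1 and 1 mM, always for three hours and at one bacterial density. The plates need calibrating too. Our 1 mM stock plates could undo the weaker induction, so I will start with plates that match the cultures. Worms go on at late L4, since hatchlings could arrest.

I am looking for a wild-type lifespan about 15–20% below its control. The evidence for that window is thin, and clones differ in potency, so I will include the deletion in the pilot and see whether it really separates. If both die early together, I go lower. If neither responds, I go higher.

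Once those controls separate, I can run all six strains, ideally at two doses, each beside identically induced empty vector. Even a null may live only about a tenth less than wild type, so I will plan on well over a hundred worms per treated group and be cautious about partial defects.

For each variant I will run a log-rank test against treated wild type and calculate 1 − (mean lifespan on RNAi / mean lifespan on vector), which accounts for its baseline. I also need qRT-PCR to show that silencing is comparable across strains. Variants whose losses resemble the deletion's will go to my colleague as probably impaired.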